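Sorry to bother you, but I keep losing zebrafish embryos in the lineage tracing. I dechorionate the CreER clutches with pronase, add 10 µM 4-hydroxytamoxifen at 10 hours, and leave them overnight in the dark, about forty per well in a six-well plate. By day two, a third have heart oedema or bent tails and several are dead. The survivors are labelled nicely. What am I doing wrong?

My best bet is 4-hydroxytamoxifen toxicity. Overnight at 10 µM is enough to cause oedema and bent tails, and your good labelling suggests you have room to cut back. Try 5 µM for two to four hours, followed by three washes and a move to a fresh dish. A shorter pulse also defines your labelling window better.

Three other things could be contributing:

- Dechorionation may be damaging them, since embryos at 10 hours are fragile and stick to bare plastic. The drug crosses the chorion, so I would leave it on. If it must come off, stop the pronase as soon as the first chorions split, rinse thoroughly, and use agarose-coated dishes and a fire-polished glass pipette, keeping the embryos submerged.
- Forty per well is crowded, especially once a dead embryo fouls the water. Use 15 to 20 in about 5 ml of E3 at 28.5 °C, and remove unfertilised or damaged ones first.
- The solvent may matter if your stock is dilute, as ethanol at around 1% can cause similar defects. A 10 mM stock keeps it at 0.1% or below.

To tell these apart, split one clutch into vehicle, 10 µM overnight and the 5 µM pulse, each with and without chorions, at twenty per well. Add an untreated well with chorions on, then score defects and labelling on day two. Damage only with the drug points to exposure, while damage in the dechorionated vehicle well alone among the controls points to handling. If everything is healthy, crowding was probably responsible. If even untreated embryos are sick, try other parents or an outcross.

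Should the pulse label too few cells, try 1 to 2.5 µM overnight instead. It also helps to heat the stock aliquot at 65 °C for ten minutes, protected from light, before diluting it, since stored drug can come out of solution and lose potency.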